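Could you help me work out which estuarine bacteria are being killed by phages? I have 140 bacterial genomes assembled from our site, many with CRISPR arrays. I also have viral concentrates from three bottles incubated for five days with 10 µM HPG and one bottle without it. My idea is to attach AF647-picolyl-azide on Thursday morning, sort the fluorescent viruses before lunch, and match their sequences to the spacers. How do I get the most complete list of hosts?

Each sequence you match will come from a virion that incorporated HPG and then acquired enough dye to cross the sorting threshold. Virions are so faint that a routine half-hour click can leave many below it, and their hosts would drop off your list. Move the sort to late afternoon.

1. Wash all four concentrates three times with 0.02 µm-filtered PBS on 100 kDa filters.
2. Using argon-bubbled solutions, prepare fresh 250 µL reactions containing 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM each of aminoguanidine and sodium ascorbate, and only 0.1 µM dye.
3. Most importantly, allow six hours at room temperature, dark and capped with little headspace. This can increase brightness and reduce background, while oxygen exclusion sustains Cu(I) and should spare DNA.
4. Wash, add SYBR Gold, refrigerate and sort within 12 hours, gating above the HPG-free bottle.
5. Lyse with liquid nitrogen and alkali, perform multiple displacement amplification, sequence, assemble and match spacers.

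The best duration may vary between waters, so include 30-minute aliquots with matching controls. Hosts of RNA viruses or viruses under 10 kb may still be missed.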